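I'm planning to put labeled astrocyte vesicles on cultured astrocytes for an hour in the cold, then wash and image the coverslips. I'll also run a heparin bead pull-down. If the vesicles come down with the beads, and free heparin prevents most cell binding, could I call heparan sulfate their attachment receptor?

Both tests rely on the same stand-in molecule. If a probe acts on more than you intend, its effects get lumped together, and one can conceal another of opposite sign. DL-AP5 is a good example: it blocks NMDA receptors, but near pH 7.0 also enhances a damaging acid-activated current, which might cancel its benefit to neurons.

Your stand-in is more heavily sulfated than the native sugar, and may tie up additional proteins or clump vesicles. Both tests could thus come out positive even if heparan sulfate gets in the way of attachment. That can happen with fibroblasts, where taking it off either the cells or their vesicles can boost binding about 2- to 2.5-fold. Published results differ, so for astrocytes it's only a possibility to check.

Before claiming a receptor, use heparinases I and III on each surface separately, alongside mocks, and verify that the sugar is gone. Less binding would support your idea, while more would suggest a barrier. Set up the microscope on a digested coverslip so that a fivefold increase would still be measurable.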